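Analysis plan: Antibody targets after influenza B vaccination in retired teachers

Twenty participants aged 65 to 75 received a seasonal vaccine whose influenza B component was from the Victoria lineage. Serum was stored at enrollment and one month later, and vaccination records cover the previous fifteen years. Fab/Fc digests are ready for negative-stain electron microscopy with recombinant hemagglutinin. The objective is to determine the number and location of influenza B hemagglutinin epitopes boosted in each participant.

Antigens. Both visits will be mapped on trimeric ectodomains of the vaccine strain, an older Victoria strain, and a Yamagata strain, chosen using participants' ages and records. The vaccine protein alone could give an undercount. Avidity lets it activate memory cells whose Fabs bind too weakly to remain through purification, yet those Fabs may be visible on a strain resembling the one that primed them.

Design. Each participant will contribute six separate complexes, because the strains cannot be distinguished in stain. Enrollment samples are required on every antigen so that longstanding antibodies are not scored as boosted. If microscope access is restricted, we will run the full panel on four participants and retain the older antigens that contribute sites.

Preparation. About 500 µg of digest will be incubated with 10 µg of antigen at room temperature for 16–20 hours. Complexes will be purified by size exclusion and stained at about 20 µg/mL after a short, fixed delay.

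Imaging. We will acquire 100,000–400,000 particles per complex. Side views will provide occupancy estimates, and three-dimensional classification will distinguish adjacent epitopes.

Primary outcome. Visits will be compared within each antigen. An epitope that appears or increases on at least one antigen will count once toward the participant's total. Particle counts depend on affinity as well as abundance and will not be treated as titers.

Confirmation. Sites detected only on an older antigen will undergo competition assays with paired sera. Where feasible, we will isolate a matching monoclonal and measure its Fab kinetics on the older and vaccine proteins. Weaker but measurable vaccine binding will support recall. To visualize it, we will incubate antigen with a threefold molar excess of Fab for one hour and stain without size exclusion.

Limitations. Direct support for this approach is sparse, and loss during purification remains an untested explanation. We will therefore report what each older antigen added and describe unobserved sites as undetected.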